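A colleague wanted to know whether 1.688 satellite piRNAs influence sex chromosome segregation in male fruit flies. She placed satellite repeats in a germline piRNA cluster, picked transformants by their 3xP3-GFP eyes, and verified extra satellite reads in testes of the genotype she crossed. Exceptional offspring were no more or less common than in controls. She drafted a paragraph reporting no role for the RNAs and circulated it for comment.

The paragraph is premature, because the GFP marker's strong promoter could leave cluster RNAs plentiful yet ineffective. Such interference is sparsely documented, but neither read counts nor larger crosses exclude it. She should remove the marker, using Cre if it is floxed and editing otherwise, verify by PCR that the repeats remain, and repeat the sequencing and crosses beside matched marked and parental lines. An effect confined to the unmarked line suggests masking, especially if boosting the native satellite agrees. Kipferl knockout qualifies as that boost only once replicated libraries show more satellite piRNAs in testes of the genotype scored.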